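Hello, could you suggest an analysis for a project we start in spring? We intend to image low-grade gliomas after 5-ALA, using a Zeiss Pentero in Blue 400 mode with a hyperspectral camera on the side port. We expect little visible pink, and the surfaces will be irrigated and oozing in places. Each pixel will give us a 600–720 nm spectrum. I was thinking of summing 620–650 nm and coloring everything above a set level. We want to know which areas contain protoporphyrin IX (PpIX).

I would replace both the sum and the set level.

First, fit whole spectra. In cortex-like material, expect that to detect roughly tenfold less PpIX than your band sum. Use F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ as the photoproduct spectra.

Second, make sure your solver allows b₁ to be positive as well as negative. Your microscope can give a background that increases toward 720 nm, despite tissue autofluorescence doing the opposite. Ruling that out spoils the fit wherever it happens, and is likely to cost you faint signal.

Third, give every pixel its own test, because oozing areas will have far higher detection limits than rinsed ones. Compute s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. The standard error of a, multiplied by the two-sided 99.99% t value (about four), is h.

Finally, leave pixels transparent unless a exceeds h, and shade the rest at opacity 1 − h/a. Ask the surgeons to read color as detected PpIX and to treat clear areas as unresolved.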